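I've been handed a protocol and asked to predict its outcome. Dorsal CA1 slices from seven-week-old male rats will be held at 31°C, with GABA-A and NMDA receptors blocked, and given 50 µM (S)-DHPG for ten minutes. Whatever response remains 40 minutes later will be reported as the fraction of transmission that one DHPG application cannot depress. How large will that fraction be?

Calling a remainder resistant assumes that the treatment has done all it can. If the dose falls short, the leftover includes everything that would have yielded to a harder push, and the resistant share is inflated.

So where does this dose sit? The S form is the active one, making 50 µM roughly equivalent to the customary 100 µM of racemate. That is nearly enough to saturate receptor assays, yet it gives only about half-maximal long-term depression, with a dorsal EC50 near 120 µM racemate. I couldn't have deduced that, and its cause is unknown. Depending on the cut, I'd expect something like three quarters of the response to remain, when the truly resistant share may be under half.

I'll send that rough prediction with a revised dose. The largest dorsal depression takes about 1 mM racemate, checked against 3 mM, which should translate to 500 µM and 1.5 mM of our (S)-DHPG. I'll run those in separate slices, watch that fibre volleys stay constant, and test whether joint mGlu1 and mGlu5 blockade prevents the effect. Only if both doses leave a similar remainder will I label it resistant.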